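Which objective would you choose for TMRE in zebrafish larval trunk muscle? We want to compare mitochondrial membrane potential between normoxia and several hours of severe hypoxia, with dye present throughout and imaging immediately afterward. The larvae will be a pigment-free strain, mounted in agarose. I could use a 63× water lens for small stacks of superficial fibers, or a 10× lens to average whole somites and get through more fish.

Best answer: Pigment blocking the light would normally be the first concern, but your strain removes it.

The choice really turns on averaging over structures too small to see, in tissue that your treatment may have remodeled. If injury leaves behind deposits that collect the probe, low resolution blends them into the surroundings, and the image looks reassuringly even while measuring a mixture.

Such deposits occur in C. elegans muscle. Severe hypoxia makes mitochondrial proteins aggregate, even in wild-type animals, and TMRE stains the aggregates. Since the binding is unexplained and the evidence comes from worms, treat this as something to check in fish. If it happens, somite averages would probably read too high after hypoxia, and you might report that potential was maintained when it had fallen.

Start with the 63×. Take unsaturated stacks from both groups and look for compact spots brighter than the adjoining mitochondrion. Finding none, you can go ahead without exclusion.

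If you find them, exclude them from your potential measurement and give them their own count. Subtract background from unstained larvae, segment generously enough to keep dim mitochondria, and mask out each spot together with about one resolution width around it. Hold the detection settings constant between groups, and remember that polarized fragments can fool a detector, so check it against an aggregate marker if possible. Verify that FCCP collapses the remainder. Report its median per fish relative to same-day controls, and list puncta per field and excluded area separately.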